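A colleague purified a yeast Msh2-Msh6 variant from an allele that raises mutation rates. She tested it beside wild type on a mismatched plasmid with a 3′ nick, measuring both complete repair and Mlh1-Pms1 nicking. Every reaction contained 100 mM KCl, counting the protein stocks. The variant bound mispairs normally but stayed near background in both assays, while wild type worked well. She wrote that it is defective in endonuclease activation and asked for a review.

The variant already fails at 100 mM KCl. Salt becomes a worry when a mutant passes at that concentration, because an activation defect can stay hidden until KCl reaches about 140 mM. Here the defect is in plain view, the two assays agree at matched salt, and the genetics points the same way. A higher-salt series is not needed to support her claim. She should subtract background, divide the variant's signal by the corrected wild-type signal across at least three experiments, and report the defect at 100 mM KCl.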